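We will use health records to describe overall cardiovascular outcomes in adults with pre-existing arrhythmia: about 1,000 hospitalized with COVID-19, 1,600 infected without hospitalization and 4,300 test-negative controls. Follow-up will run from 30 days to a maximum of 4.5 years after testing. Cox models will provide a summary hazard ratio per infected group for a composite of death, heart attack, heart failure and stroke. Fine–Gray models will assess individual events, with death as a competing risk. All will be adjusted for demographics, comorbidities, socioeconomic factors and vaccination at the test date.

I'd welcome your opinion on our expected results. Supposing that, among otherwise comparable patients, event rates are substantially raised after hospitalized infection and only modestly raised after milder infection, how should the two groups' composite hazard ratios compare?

Let's put some rough, illustrative numbers on the board. Suppose controls have 5 composite events per 100 person-years, milder infection raises that to 6, and hospitalized infection raises it to 10. Over an average of three years, about 14%, 16% and 26% would have an event, giving us roughly 600, 260 and 260 events. We are nowhere near running out of people at risk. Each hazard ratio would have a 95% margin of roughly 15%, small beside the gap between 1.2 and 2.0.

Could deaths hide the hospitalized group's excess by removing people before a heart attack or stroke? That can shrink our Fine–Gray estimates for individual events. In the composite, however, death itself counts, so higher mortality adds to the signal.

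Next we consider timing. Excess risk may peak early and fade as patients recover and the frailest have their events, so a single Cox estimate averages over a changing ratio. If the hospitalized ratio were 3 in the first year and 1.5 afterwards, we would still get roughly 2 overall. Reversing the order would require that group's later rate to fall well below the milder group's for a sustained period, which runs against our premise.

We should therefore expect a clearly larger composite hazard ratio after hospitalized infection, with the non-hospitalized ratio modestly above 1 and its confidence interval possibly including 1. Both will summarize the average association over follow-up among patients who reached day 30.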